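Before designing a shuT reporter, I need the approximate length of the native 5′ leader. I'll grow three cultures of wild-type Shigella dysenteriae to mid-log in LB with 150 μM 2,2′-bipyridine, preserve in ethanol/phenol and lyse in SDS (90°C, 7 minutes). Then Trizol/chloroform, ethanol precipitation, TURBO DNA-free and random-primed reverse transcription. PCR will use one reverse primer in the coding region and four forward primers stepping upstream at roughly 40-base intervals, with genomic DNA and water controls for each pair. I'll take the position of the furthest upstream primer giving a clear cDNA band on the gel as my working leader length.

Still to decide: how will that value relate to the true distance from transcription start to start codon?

Iron chelation should relieve Fur repression of shuT, giving you plenty of template. As a rough estimate, a microgram of RNA represents ten million cells, so one to ten transcripts per cell gives 10⁷ to 10⁸ copies. Random priming loses some coverage at the extreme 5′ end, but hardly enough to erase a band at that abundance.

Surviving genomic DNA could amplify with every pair. Those cells contain a few times 10⁷ copies of the locus, and if extraction leaves roughly 1% and DNase removes 99 to 99.9% of that, hundreds to thousands remain. That is around ten thousandfold below the transcript, or about 13 PCR cycles behind. It is unlikely to give a comparable band at 25 to 28 cycles, although it could appear at 35 to 40, after the real products have plateaued. Your water and genomic DNA controls do not test for this, so include a no-RT reaction.

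Rare transcripts running through from upstream could also give bands, and would be absent from the no-RT control. At 1% of the induced message, they would lag by about seven cycles. They would need to be a substantial fraction of the message to hide the drop in intensity at moderate cycle numbers, which is less likely with the promoter strongly induced.

Your value should therefore be a modest underestimate, with the true start lying between the furthest clearly positive primer and the first negative one, up to about 40 bases further upstream. Measure from the primer's 5′ end to the start codon, allowing a few bases of possible overshoot because a primer overhanging the transcript end can still amplify. If all four pairs are positive, you have not bracketed the start and need primers further out. The bracket is adequate for planning, but use 5′ RACE if the reporter must begin at the exact native nucleotide.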